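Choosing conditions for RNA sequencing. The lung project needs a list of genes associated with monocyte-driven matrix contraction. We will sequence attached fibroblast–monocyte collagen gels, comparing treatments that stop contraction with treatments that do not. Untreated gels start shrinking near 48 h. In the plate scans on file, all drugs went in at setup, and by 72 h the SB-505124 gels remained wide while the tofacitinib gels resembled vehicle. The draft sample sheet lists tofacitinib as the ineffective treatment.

1. Hold that label. Tofacitinib can fail at setup yet largely prevent contraction when added a day later, so you could wrongly discard JAK-responsive genes.
2. Compare vehicle with 1 µM tofacitinib first added at either 0 h or 24 h. Leave the medium in place to retain cytokines.
3. Keep SB-505124 at 0 h, because TGF-β receptor blockade loses its effect when delayed.
4. Assign sequencing groups by drug and addition time, using the new 72 h areas. These timings are only lightly tested, so confirm them in your donors.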